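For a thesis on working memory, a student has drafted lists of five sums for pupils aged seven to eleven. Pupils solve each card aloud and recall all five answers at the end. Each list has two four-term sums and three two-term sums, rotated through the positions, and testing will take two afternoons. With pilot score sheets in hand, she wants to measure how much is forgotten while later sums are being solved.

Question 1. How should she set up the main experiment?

She should vary each sum's length independently of those after it, and let the number of long sums differ between lists. This allows her to estimate the effect of an answer's own sum separately. With exactly two long sums, the preceding, own and subsequent counts always total two, so their effects cannot all be distinguished. She should also counterbalance orders across afternoons, since practice raises scores and can alter order effects.

Question 2. Why is rotating the positions insufficient?

Pupils tend to recall long-sum answers worse even with position balanced, despite the fact that retention begins only when the sum is finished. In her draft, any answer followed by two long sums comes from a short one. Answers that are easier to remember thus receive the longer delays.

The forgetting she misses is approximately the long-sum cost multiplied by the gap between delay conditions in their proportion of long-sum answers. At position three, that proportion is two thirds when no long sums follow and zero when two follow. About two thirds of the cost is therefore subtracted from the true loss, which could erase or reverse it.

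Question 3. How should she analyze the new data?

First, she counts recall as correct when it matches the pupil's own earlier answer. Next, she tabulates accuracy by position, own length and subsequent long sums, keeping only delay contrasts that share the first two. She then fits:

logit(probability correct) = pupil intercept + position + session + b × own sum is long + d × subsequent long sums.

Position is categorical, b measures the own-sum cost, and d measures forgetting through both time and interference. She refits without b, taking a shift in d toward or past zero as a sign of masking, and checks each position and afternoon before pooling.

Competition from intermediate totals is an untested explanation for the cost. She can explore it by asking whether wrong recalls equal those totals more often than other equally near numbers.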